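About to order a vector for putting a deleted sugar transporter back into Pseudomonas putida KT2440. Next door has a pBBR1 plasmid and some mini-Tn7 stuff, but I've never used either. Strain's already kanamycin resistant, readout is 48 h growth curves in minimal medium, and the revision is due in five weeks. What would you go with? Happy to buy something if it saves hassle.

I'd go with mini-Tn7 carrying gentamicin resistance. It inserts as a single copy at a neutral site downstream of glmS and stays put without selection, so your growth curves need no antibiotic and you are unlikely to overproduce the transporter.

Ask next door for pUC18T-mini-Tn7T-Gm or similar, plus the helper pTNS2 or pTNS3, which must be propagated in a pir-positive E. coli strain. If their version carries kanamycin resistance, order a gentamicin one today.

- In week one, clone the gene with its native promoter, usually covered by 300 to 500 bp of upstream DNA, and sequence the plasmid. If it sits inside an operon, fuse the operon's promoter to the gene with its ribosome binding site.
- In week two, wash overnight cells two or three times in room temperature 300 mM sucrose and electroporate with about 100 ng each of construct and helper (2.5 kV, 2 mm cuvette). Recover for two hours at 30 °C and plate on LB with 30 µg/mL gentamicin. Restreak and confirm the glmS junction by PCR, using primers for P. putida.
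- In week three, run curves on two or three integrants alongside the parent and mutant, each carrying empty mini-Tn7. Preculture on a carbon source they all use, such as succinate, then wash and start at an OD600 of about 0.05.

That leaves two weeks for repeats. If the deletion affects downstream genes, you may need to include those too, so check the operon before ordering primers.

The pBBR1 plasmid is better if single-copy expression proves too weak or the Tn7 parts would be slow to arrive. Check which version they have: pBBR1MCS-5 carries gentamicin resistance, whereas pBBR1MCS-2 uses kanamycin and won't be selectable. It needs empty vector controls and antibiotic in the cultures, which can slow growth.

With your deadline, I'd clone the insert into both in parallel. The purchase most likely to save hassle is whole-plasmid sequencing of whatever you borrow.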